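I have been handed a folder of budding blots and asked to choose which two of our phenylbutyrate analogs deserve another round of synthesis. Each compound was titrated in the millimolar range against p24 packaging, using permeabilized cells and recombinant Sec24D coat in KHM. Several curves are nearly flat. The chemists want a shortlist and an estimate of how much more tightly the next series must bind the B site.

Before I rank anything, I need to know what these compounds were competing against. KHM has around 110 mM acetate, and acetate binds the arginines that hold carboxylates in the B site. A flat curve could hide a useful ligand, and I could give the chemists an inflated potency gap.

Can I correct the numbers? For simple competition, apparent Kd = Kd × (1 + [acetate]/Kd,acetate), but acetate's affinity is not established. A shared factor would preserve the order, yet I cannot order curves that barely move.

So I will request new titrations in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. The last membrane wash and all coat stocks must be chloride too, with NaCl balancing the sodium salts. Sec24D L750W will mark full blockade, and I will divide each p24 treated/control ratio by the mean for syntaxin 5, membrin, Erv46 and Rer1.

I will also test 4-PBA against a drug-free control in both anions at matched ionic strength, to learn how far the old data were skewed. The shortlist will come from the chloride curves.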